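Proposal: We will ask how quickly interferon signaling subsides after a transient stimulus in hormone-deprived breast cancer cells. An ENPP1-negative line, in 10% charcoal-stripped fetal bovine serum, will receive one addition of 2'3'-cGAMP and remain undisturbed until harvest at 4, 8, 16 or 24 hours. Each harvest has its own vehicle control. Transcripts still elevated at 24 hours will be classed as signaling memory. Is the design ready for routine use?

Review: Drift in expression as the cultures grow denser is a natural worry, but the time-matched controls account for it.

I am less comfortable that the stimulus has no defined end. Its removal is left to an ingredient that has been altered for an unrelated purpose. Alterations can have effects beyond their intended target, and a familiar property may be gone without anything on the label saying so.

The serum was stripped to remove hormones, while the design tacitly needs it to go on destroying cGAMP, as the soluble ENPP1 in ordinary serum does. If it doesn't, the cells will be bathed in agonist throughout. Shutdown may look slower than it is, and continuing stimulation would be reported as memory.

That is the exposure to plan for. Although stripping leaves most protein behind, stripped fetal bovine serum can be without cGAMP-hydrolyzing activity. With ENPP1-negative cells, expect most of the dose to persist overnight. The finding is unexplained and limited to one commercial product, so your lot needs its own measurement.

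Please end the pulse yourselves. After a fixed exposure, such as two hours, remove the medium, wash twice and replace it with cGAMP-free medium, treating vehicle wells identically. Time the harvests from that wash, and keep an unwashed arm to represent continuous exposure. Confirm that description by measuring cGAMP at zero and 24 hours, both in that arm and in cell-free wells.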